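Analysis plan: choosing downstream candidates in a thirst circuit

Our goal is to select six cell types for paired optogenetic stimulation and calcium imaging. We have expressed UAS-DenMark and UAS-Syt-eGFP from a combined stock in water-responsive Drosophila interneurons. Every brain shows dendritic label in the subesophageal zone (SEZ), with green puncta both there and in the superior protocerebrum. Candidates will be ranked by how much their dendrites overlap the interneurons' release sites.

SEZ candidates will remain unranked until we have imaged the same reporter without Gal4, stained alongside experimental brains and acquired identically. This stock may label the SEZ aberrantly in every fly, so even reproducible puncta could select false partners. The evidence is only qualitative, which makes our own control decisive. In both regions, overlap scores will use only puncta that follow membrane-labeled branches in single sections and clearly exceed the local control range. Blank controls will remove the concern. Matching controls will leave SEZ partners unsupported by these images, though still possible.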